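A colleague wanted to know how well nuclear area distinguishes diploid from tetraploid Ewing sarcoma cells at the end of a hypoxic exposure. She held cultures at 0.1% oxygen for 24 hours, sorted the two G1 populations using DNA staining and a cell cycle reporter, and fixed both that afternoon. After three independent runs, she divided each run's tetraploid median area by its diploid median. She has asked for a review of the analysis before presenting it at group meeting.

The cells were fixed on the day of sorting, and that makes her diploid reference appropriate. Exposed diploids become a doubtful control when they are expanded after severe hypoxia, because their descendants can develop enlarged nuclei over later passages and come to resemble the tetraploids. That concern, which rests on nuclear areas in a single line, requires time in culture. Her cells had no passages in which to drift, and her question concerns the difference between the two fractions at collection. She can proceed as planned.

1. Confirm the gates and purity from the sort records. Her reporter already separates tetraploid G1 cells from diploid G2/M cells, which carry the same amount of DNA.

2. Apply the same imaging and segmentation settings to both fractions. Exclude touching nuclei, fragments, and nuclei cut by the image edge, and make sure that no size filter discards real large nuclei.

3. Within each run, calculate log2(area / diploid median) for every nucleus. This centers the diploids on zero and accounts for differences in preparation between days.

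4. Plot both fractions on common bins chosen from the combined values, so that the audience can judge the overlap directly.

5. Report the median ratio and the proportion of tetraploid nuclei above the diploid 95th percentile. The second number answers her question most directly, because it shows how many tetraploids a size cutoff would catch while misclassifying about one diploid in twenty.

6. Show the three runs separately and summarize across them, treating each sort as one replicate.

As a check on scale, a nucleus with double the volume and the same shape has about 1.6 times the projected area, although flattening on the slide can alter that figure. Her normalization stands, and she can present it as the size difference between tetraploid and diploid G1 nuclei immediately after hypoxia.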